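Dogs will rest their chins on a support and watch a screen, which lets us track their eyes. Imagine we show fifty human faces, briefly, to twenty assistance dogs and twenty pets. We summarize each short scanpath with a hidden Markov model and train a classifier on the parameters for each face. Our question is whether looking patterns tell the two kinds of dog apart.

Now, those models begin from random guesses. Change the seed and the very same dogs may cross from significant to nonsignificant, even after you average all fifty faces. Will a permutation test warn you? It can't, because it only moves labels around on finished fits.

So pick at least ten seeds before looking. For each, refit, cross-validate and shuffle labels between dogs. Shuffled labels should get about half right, and much more suggests leakage. Then show us every seed's accuracy, chance level and p-value. If significance flips, tell us the finding is fragile.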